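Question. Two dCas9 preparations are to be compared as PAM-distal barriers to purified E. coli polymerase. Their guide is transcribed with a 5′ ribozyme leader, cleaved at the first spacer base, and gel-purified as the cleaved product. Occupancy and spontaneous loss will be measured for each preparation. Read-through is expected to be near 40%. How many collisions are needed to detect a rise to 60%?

Model answer. Unequal binding by the preparations is the obvious concern, but occupancy is measured and can be corrected for.

More interesting is the extra sequence at the end from which a pairing will be dismantled. Material dangling there probably helps separation begin. A leader left on this guide would raise read-through, making 40% the wrong baseline for the calculation.

That requires the leader to be present at the collision. Here it is cut off and purified away, so the guide is paired from its first base. It has neither an unpaired 5′ tail, which weakens the block, nor an extension bridging to the displaced DNA strand, which strengthens it. The ordinary calculation for two proportions therefore stands. For 80% power at two-sided 5% significance, collect about 100 collisions per preparation, across several chambers.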